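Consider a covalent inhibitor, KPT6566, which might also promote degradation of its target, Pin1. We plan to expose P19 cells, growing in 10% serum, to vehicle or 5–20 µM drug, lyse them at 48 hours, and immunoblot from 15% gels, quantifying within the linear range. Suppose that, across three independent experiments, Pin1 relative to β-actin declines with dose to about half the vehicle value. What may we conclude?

An endpoint blot reports the balance of synthesis and removal, so newly made Pin1 could replace degraded protein and conceal an effect. That would matter if the bands were unchanged. Here they fall by half, so any replacement has been insufficient to hide the loss, and could only mean that turnover is greater than it appears.

Covalent modification could also weaken antibody binding or move Pin1 out of the measured band. However, a small adduct should barely shift an 18 kDa protein, and loss of recognition would require the epitope to include the modified site. This is an unlikely explanation, and an antibody against another region would settle it.

The more substantial question is why abundance falls. KPT6566 can generate oxidative stress and inhibit growth, and 48 hours allows time for reduced transcription or translation, or for selective survival of cells. Halving synthesis could produce much the same blot as doubling degradation, and normalising to actin does not separate these possibilities. This limits the mechanistic claim without undermining the measurement.

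The supported conclusion is that KPT6566 lowers Pin1 abundance relative to β-actin in P19 cells, dose-dependently, to about half the vehicle level at 48 hours. This is consistent with drug-induced degradation but does not establish it. That further claim would need a shorter Pin1 half-life in a pulse-chase or cycloheximide chase, ideally at early times while cells remain viable, supported by Pin1 mRNA measurements and rescue with a proteasome or lysosome inhibitor.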